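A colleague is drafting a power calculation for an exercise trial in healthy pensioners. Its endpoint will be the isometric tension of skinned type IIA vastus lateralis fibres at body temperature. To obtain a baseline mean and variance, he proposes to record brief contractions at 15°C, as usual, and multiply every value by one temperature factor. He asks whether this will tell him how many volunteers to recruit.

One multiplier merely rescales the cool variance, so recruitment would rest on an assumed spread. He can measure the endpoint directly. These fibres withstand about three minutes of maximal isometric activation at 37°C when given glutaraldehyde-fixed ends, a first activation at 15°C and length changes of only 0.05%. He should adopt that protocol whole, because IIA fibres can deteriorate under other warm procedures. I recommend collecting the baseline at 37°C, allowing for roughly 5% fibre loss, and calculating recruitment from the variation within and between those donors.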